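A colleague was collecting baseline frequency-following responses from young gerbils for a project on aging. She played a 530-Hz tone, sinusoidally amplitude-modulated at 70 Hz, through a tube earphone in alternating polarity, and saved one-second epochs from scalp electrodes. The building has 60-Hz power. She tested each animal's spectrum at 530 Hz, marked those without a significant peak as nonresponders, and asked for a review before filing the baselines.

These baselines could label normally responding gerbils as nonresponders. The sound also contains sidebands at the carrier plus and minus the modulation rate, here 460 and 600 Hz. A healthy listener can show detectable phase locking at a sideband while the carrier stays buried in noise.

She should rescore every animal, accepting either 460 or 530 Hz. The upper sideband is unusable because 600 Hz is a mains harmonic.

To do so, she should average each polarity, subtract the averages, and Fourier transform the full second without padding. She then divides each target's power by the mean of 20 neighboring bins, skipping mains harmonics and other response frequencies. Either ratio exceeding 4.05 counts, this being the F(2, 40) cutoff at 0.05/2. Equally many silent epochs will estimate false positives, and a clamped-tube recording will expose stimulus leakage.

The evidence for sideband-only responses is thin and comes from people, so she should record which frequencies pass in her gerbils. Animals passing neither are "not detected," pending a look at noise and trial counts.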